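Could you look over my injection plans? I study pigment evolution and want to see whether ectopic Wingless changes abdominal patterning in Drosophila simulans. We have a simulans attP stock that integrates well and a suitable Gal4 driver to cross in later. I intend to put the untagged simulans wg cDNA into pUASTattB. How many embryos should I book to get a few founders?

Change the backbone first, choosing one whose UAS cassette sits between two gypsy insulators. In melanogaster, untagged Wg and several other Wnts in pUASTattB can be lethal before any driver is introduced, probably from hsp70 leak. Insulation can recover lines when cooling, dilution and sheer numbers cannot. Some labs do get Wg lines without it, and applying this to simulans is an extrapolation, so check it yourself. Book about 250 embryos plus a harmless control, then count larvae, pupae, fertile adults and founders. If only the wg animals die, redesign before booking more.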